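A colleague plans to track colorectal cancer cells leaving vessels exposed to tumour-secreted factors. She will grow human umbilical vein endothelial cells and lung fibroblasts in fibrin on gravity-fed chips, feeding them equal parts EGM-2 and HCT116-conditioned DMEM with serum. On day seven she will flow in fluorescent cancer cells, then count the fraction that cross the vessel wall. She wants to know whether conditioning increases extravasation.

Every cancer cell in this assay has to arrive through an open lumen, and the feed is half conditioned medium. At that fraction or above, these networks develop extreme shapes and perfuse unreliably. Her counts could therefore reflect where cells could travel as much as how readily they cross the wall.

She should begin at one-third, which leaves vessels perfusable and about 50% wider than controls. Give complete EGM-2 for 24 hours, then omit VEGF and FGF. Introduce conditioned medium at 48 hours, holding the other supplements at their normal final concentrations.

The trouble at one-half has been seen rather than counted, so a small pilot is worthwhile. Grow a few chips each at zero, one-third and one-half, plus a set with one-half cell-free DMEM and serum to check the base medium's effect. Compare dextran filling and diameter on day seven. If unconditioned chips fill but one-third chips don't, reduce the fraction.

She should run the extravasation assay only at a dose that changes vessel shape and still perfuses dependably.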